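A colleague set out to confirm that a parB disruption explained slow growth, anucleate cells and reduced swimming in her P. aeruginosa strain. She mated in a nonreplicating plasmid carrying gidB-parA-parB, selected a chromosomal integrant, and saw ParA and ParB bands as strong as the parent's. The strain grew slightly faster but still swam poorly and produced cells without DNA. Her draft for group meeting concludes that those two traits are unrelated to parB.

The standard routine is to supply a good copy, confirm expression and read the phenotype, but it assumes that normal protein levels mean normal function. For P. aeruginosa parB, that assumption can fail even for chromosome segregation. An integrant can have convincing bands and retain defects that disappear once the native locus is restored. Her conclusion is therefore premature.

The two proteins stabilize one another, and partition suffers from both deficiency and excess. Subtle errors in balance or timing are a plausible explanation, though the actual cause is unknown. Experience is confined to one null allele and background, and other expression designs might work. She can settle her own case this way.

1. She should treat the integrant as an intermediate. If its plasmid lacks a counterselectable marker such as sacB, she should remake it with one, keeping homology on either side of the disruption.

2. She should select the second crossover and establish by PCR and sequencing that the plasmid, duplicated segment and disrupted allele have gone. This is the step that makes the test informative.

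3. She should culture wild type, mutant, integrant and revertant side by side, matching medium and growth phase, since both alter anucleate frequency.

4. She should inspect about 1,000 cells to detect the defect and at least 5,000 to support complete recovery. A zero count in N cells gives a 95% upper bound near 3/N. Growth, swimming and swarming each need their own assay.

5. She should repeat both blots and use immunofluorescence to look for the usual two to four symmetrical ParB foci.

A verified revertant that stays defective would support a mutation elsewhere. A healthy one would map the traits to the replaced region, without excluding effects on neighbors or ParA. Because nulls also lose ParA, she could then compare partial deletions that keep ParB's first 90 residues and preserve its partner.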